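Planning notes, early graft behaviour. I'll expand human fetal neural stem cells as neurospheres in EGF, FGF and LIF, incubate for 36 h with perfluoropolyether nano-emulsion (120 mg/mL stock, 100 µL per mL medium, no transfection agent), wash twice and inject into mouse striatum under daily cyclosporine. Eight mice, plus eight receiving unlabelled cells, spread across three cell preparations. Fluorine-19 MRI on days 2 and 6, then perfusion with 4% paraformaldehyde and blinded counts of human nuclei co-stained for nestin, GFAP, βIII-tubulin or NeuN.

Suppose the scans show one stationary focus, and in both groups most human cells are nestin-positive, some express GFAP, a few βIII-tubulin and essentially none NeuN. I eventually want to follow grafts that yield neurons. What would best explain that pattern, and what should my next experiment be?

Let's follow the cells from the flask. EGF, FGF and LIF keep them as self-renewing progenitors, so we inject mostly nestin-positive cells. LIF also encourages GFAP, which human radial glia express, so GFAP need not mean astrocyte commitment.

Next they take up droplets, and we wash away the excess. Could that cargo block differentiation? To explain the missing neurons, it would have to leave labelled grafts well behind unlabelled ones. Both show the same pattern, so we can dismiss that explanation.

At injection, some cells stay in the needle and others die. Could we be selectively losing neurons? Fragile differentiated cells may suffer more, but expansion cultures contain few to begin with. MRI then locates the bulk of the label, without establishing viability or excluding sparse migrants, while human nuclear staining identifies the remaining graft independently.

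Finally, we fix those cells just six days after removing their growth factors. Human progenitors generally need weeks to months to become NeuN-positive, and βIII-tubulin appears earlier. Our best explanation is therefore a normal, still immature graft whose neuronal potential has not yet been tested.

Next we should repeat the labelled and unlabelled comparison with longer survival, taking cohorts at roughly 4, 8 and 12 to 16 weeks, with serial MRI and sustained immunosuppression or immunodeficient hosts. We would count human nuclei with doublecortin, NeuN, nestin, GFAP and Ki-67, and differentiate some of each preparation in vitro by growth factor withdrawal. We expect nestin to decline and neuronal markers to rise, and would change the cells or add priming only if that fails.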